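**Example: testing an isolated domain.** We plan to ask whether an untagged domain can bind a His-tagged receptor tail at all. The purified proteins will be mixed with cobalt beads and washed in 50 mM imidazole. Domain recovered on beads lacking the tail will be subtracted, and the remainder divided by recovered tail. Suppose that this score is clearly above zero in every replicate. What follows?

The divisor here could respond to the very event being measured, which can distort the size of a ratio. A drug that depletes its target kinase, as CHIR99021 can, likewise raises the phosphorylated-to-total ratio without adding phosphorylated protein. In pull-downs, prey binding can increase bait recovery and so narrow the apparent gap between strong and weak binders.

To mislead, however, that effect needs a conclusion that depends on magnitude. This question is only whether binding exceeds background. Background is subtracted first, and dividing by a positive amount of tail cannot turn zero into a positive value. Any extra retention caused by binding would itself require binding.

The usual calculation therefore serves. Report that the domain binds the tagged tail under these conditions.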